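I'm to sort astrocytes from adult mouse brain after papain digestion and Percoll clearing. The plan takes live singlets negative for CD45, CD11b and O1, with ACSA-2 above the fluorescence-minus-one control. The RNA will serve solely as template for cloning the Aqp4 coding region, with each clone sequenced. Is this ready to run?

One stain decides what enters my tube, and a stain can admit strangers whose properties then get assigned to the intended cells. In this preparation, ACSA-2-intermediate events bring neuronal and endothelial RNA despite the exclusions and poor neuron survival. For an expression profile, I would separate them with the help of their distinct scatter and keep only ACSA-2-high cells.

But that error requires me to infer something about astrocytes from the tube's contents. I only need Aqp4 template, and a permissive sort is still astrocyte-enriched. My primers select the transcript, and sequencing verifies the insert whichever cell supplied it.

The plan is ready. I'll collect everything above the control, make cDNA and clone as written.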